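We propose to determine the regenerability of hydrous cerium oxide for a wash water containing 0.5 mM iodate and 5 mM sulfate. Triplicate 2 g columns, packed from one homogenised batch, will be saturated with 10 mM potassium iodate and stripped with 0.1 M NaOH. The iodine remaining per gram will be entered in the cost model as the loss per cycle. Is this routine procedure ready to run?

Reviewers often query variation between columns, but triplicates from one mixed batch answer that.

My concern is that a loss produced under forcing conditions becomes a constant in a model of milder ones. High concentration and freedom from competition may let a solute bind in ways that are rare in service, and these may be the hardest to reverse.

The proposed feed has twenty times the real iodate and none of the sulfate. If ceria responds to that difference, the model could charge a large residue against a small working load and wrongly find regeneration uneconomic. I cannot say that it does, but a related oxide gives reason to check.

On hydrous zirconium oxide, 12–20% of the iodate resists alkali after concentrated, pure loading, yet almost none usually does after loading at 1 mM with sulfate. Neither the fraction nor the amount per gram is fixed, probably because sulfate competes for the retaining sites. Before running, please add fresh columns fed the actual wash water until outlet and inlet agree. Strip both sets identically, calculate released over bound, and confirm residues on the solid. Carry the wash-water set through several cycles, report the first separately, and put those losses in the cost model.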